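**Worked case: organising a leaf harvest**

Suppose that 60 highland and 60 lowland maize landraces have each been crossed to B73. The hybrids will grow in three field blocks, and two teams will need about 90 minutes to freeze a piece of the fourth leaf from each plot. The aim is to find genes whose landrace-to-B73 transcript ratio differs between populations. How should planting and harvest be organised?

Each measurement here is divided by a reference that is itself biologically active. Such a reference corrects for whatever affects both quantities equally, but any response of its own enters the result. Lipid analysts meet this when they express the signalling lipid PIP2 relative to its precursor. Knocking down the enzymes that make PIP2 can also lower the precursor, for unknown reasons, and conceal a real loss.

Here the reference is the B73 allele, which at some genes probably responds to the advancing day differently from its partner. If it falls faster, late samples show higher ratios, and if it rises faster, lower ones. A population harvested last would seem to have diverged.

Sharing a nucleus does not cancel sampling conditions. In a harvest of this length, order can affect the ratios of more genes than ancestry does. Therefore plant highland and lowland hybrids in adjacent pairs within randomised blocks, and have each team collect pair by pair, noting order, time and position. Fit each gene's log2 ratio, with precision weights, to population, block, team and a cubic curve of order within team. Should one population end up collected wholly before the other, label the comparison confounded and resample.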